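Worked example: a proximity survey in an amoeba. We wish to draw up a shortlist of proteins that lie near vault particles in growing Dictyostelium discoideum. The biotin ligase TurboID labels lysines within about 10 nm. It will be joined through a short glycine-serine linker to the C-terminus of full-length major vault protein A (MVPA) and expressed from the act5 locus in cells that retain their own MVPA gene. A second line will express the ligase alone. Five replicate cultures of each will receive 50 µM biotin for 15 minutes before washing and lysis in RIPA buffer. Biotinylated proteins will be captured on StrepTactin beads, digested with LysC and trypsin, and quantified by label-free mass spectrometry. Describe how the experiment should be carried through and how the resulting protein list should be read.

Let's start with what the mass spectrometer sees: protein retained on the beads. That includes true neighbours, cytosolic bystanders, naturally biotinylated carboxylases and bead binders. The ligase-only line supplies the last three too, so enrichment over that line is our readout. Unequal ligase activity could skew it, so we compare expression and total biotinylation by blot.

Could the fusion stay out of vaults? The C-termini crowd together at the caps, so a 35 kDa addition might interfere. But we have a flexible linker and untagged MVPA to dilute the bulky subunits, which makes mixed particles likely. To mislead us, much of the active fusion would have to remain unassembled. We would then expect self-labelled MVPA and perhaps chaperones, with little labelling of other vault components. MVPA enrichment therefore proves little, while enrichment of its partner MVPB is encouraging. Co-sedimentation of the fusion with vaults in a detergent lysate would confirm incorporation.

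So we proceed as planned. We label at normal growth temperature, wash out free biotin in the cold, lyse with protease inhibitors, load equal protein, wash the beads stringently and digest. We then shortlist proteins detected in most fusion cultures and enriched, say, at least twofold at a 5% false discovery rate, expecting MVPA and MVPB near the top. We read the rest as candidate vault neighbours during growth, weighted towards the caps. They need not bind directly, and absent proteins may simply lack accessible lysines. The best candidates go forward to imaging or reciprocal labelling.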